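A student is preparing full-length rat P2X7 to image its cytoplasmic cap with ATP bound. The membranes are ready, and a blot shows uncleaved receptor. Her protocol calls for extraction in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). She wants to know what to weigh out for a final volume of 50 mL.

A cryo-EM map averages particles, so the cap appears only if it is consistently ordered. In human P2X7, recovering that density takes about 17 mM CHS at extraction, and 8 mM can leave only the extracellular and transmembrane domains clear. Her receptor is from rat, which retains its cytoplasmic density at 8 mM, so the protocol stands.

Mass equals concentration times volume times molar mass. She needs 0.040 mol/L × 0.050 L × 511 g/mol, or 1.02 g DDM, and 0.008 mol/L × 0.050 L × 608 g/mol, or 243 mg CHS Tris salt.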